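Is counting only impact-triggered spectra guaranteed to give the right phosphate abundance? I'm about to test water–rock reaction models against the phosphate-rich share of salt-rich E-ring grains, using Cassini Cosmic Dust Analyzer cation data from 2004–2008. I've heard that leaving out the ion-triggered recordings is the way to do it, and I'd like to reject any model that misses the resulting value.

No, it is workable but hasn't been proven more accurate. Recognized phosphate-rich grains do concentrate in impact-triggered recordings, and restricting nearly triples their share. That could correct for phosphate spectra overlooked after Na⁺ triggering, or it could exaggerate grains that set off the impact trigger more easily.

Calculate the fraction p among your N impact-triggered salt-rich spectra, with standard error √[p(1−p)/N], and then repeat for the entire salt-rich class. Compare every model with both values, and reject those that fall outside the whole range, allowing for the errors.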